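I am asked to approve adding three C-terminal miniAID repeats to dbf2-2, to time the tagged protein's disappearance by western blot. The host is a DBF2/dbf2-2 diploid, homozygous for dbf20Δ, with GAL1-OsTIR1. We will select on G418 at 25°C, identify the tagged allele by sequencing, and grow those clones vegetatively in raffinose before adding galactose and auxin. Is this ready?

Glucose repression of OsTIR1 would be the usual worry, but the raffinose preculture covers that.

What catches my eye is an appendage on a weakened protein, since additions can obstruct normal contacts. Some bacterial proteins are poorly delivered into host cells with a reporter on the wrong end, possibly because it masks a signal.

In dbf2-2 dbf20Δ haploids, one or three repeats kill even uninduced, probably by lowering activity further. Those cells need the bypass CDC14-TAB6-1 first, which lets the three-repeat strain grow until galactose and auxin are added.

But death by lost activity requires the tagged protein to be the only supply. This diploid keeps an untagged wild-type DBF2, and we aren't sporulating it. I'll approve direct tagging with no bypass, keep clones tagged on the mutant copy, and run the blot time course as written.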